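At a glance, I would have called PAI-1 resistant to copper. This protease inhibitor withstands the metal in its storage buffer, but is much more readily inactivated with less ammonium sulfate around. The salt may stabilise it or weaken copper binding.

My other reading concerned an enzyme assay whose product evicts a fluorescent dye from a molecular cage. DMSO, added only to dissolve inhibitors, binds that cage poorly, yet is so plentiful that it evicts the dye beforehand. Both times, something included for convenience suppresses the very change being sought.

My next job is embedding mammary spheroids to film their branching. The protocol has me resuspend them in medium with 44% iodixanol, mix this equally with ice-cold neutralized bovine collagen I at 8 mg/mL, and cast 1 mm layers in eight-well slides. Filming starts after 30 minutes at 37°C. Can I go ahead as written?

Here too, a concentrated helper comes along into the critical step, where numbers can make up for weak interactions. The suspension carries iodixanol as the stocks carried salt or DMSO, and the change I need is collagen assembling into fibrils. The analogy only raises the question, but the answer is known: 3% can stop this collagen gelling, and I would have 22%. My spheroids would be adrift. Gelling ability returns when iodixanol is removed, but I need it for the optics.

I'll therefore resuspend in plain medium and let the layers set for 30–60 minutes, until they hold on tilting. Then I'll add isotonic 22% iodixanol medium and replace it two or three times, roughly hourly. Before committing spheroids, I'll check that a soaked blank survives the whole filming period, because its stability isn't established.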